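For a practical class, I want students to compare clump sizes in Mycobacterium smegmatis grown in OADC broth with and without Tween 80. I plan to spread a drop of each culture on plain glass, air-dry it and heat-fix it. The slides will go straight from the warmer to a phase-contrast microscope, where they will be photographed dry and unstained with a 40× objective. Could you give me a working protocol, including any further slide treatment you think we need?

Your preparation is fine as it stands. Heat fixation falls short when a broth smear has to go through acid-fast staining, with its dyes, decolorizer and rinses. Counts then come out low, and it pays to follow heat with UV-C, which makes the medium's albumin into a wash-resistant film. Your slides travel directly from warmer to microscope and meet no liquid on the way, so nothing can rinse the cells off.

I would run the class as follows.

1. Grow both cultures for the same time, with the same inoculum and shaking, so that Tween is the only intended difference.
2. Resuspend each with the same gentle mixing just before sampling. Clumps settle quickly, while hard vortexing would break up what you want to measure.
3. Spread equal volumes over circles 1 cm across on clean, labeled slides, making several slides per culture.
4. Prepare a slide of each uninoculated medium as well. Dried salts and protein will remain on the glass, and students need to know what those look like.
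5. Air-dry the slides flat and heat-fix them all alike, for example at 65°C for 2 hours. Handle them afterward as though they carry live cells.
6. Photograph fields along a predetermined path from edge to center, since material dries unevenly and students tend to pick the biggest clumps.
7. Measure clump widths against a stage micrometer and compare the two distributions.

Look at a set yourself before the class. If dried medium obscures the cells, spread a smaller volume for both cultures. Remind students that drying can push cells together, so their measurements compare the two preparations and do not give exact sizes in the broth.

Consistent mixing and field selection deserve most of your attention here. Go ahead with heat fixation alone and no further treatment.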